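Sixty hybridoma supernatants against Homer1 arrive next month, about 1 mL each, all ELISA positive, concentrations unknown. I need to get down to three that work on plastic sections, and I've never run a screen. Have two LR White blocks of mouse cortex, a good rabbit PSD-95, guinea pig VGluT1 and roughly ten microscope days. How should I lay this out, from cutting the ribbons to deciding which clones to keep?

Screen all sixty neat against PSD-95, then spend your remaining time on the best ten or so. Expect most to fail, since ELISA predicts performance on plastic poorly.

1. Before they arrive, cut about 100 ribbons of 6 to 10 sections at 70 nm onto subbed coverslips. Use one microscope day to check both blocks and your reference antibodies.
2. Stain batches of twelve. Use 50 mM glycine for 5 minutes, block briefly, then apply about 100 µL of supernatant containing rabbit PSD-95 overnight at 4 °C in a humid box. Follow with cross-adsorbed secondaries for 30 minutes, choosing an anti-mouse that recognizes all IgG subclasses. Include a medium-only control in each batch.
3. Over five days, image the same cortical layer at fixed settings. Look for puncta that overlap PSD-95 and persist across adjacent sections, with quiet nuclei and cell bodies. Brightness matters less, because concentrations differ.
4. Use three days to retest the shortlist neat, 1:5 and 1:25 on the second block, adding VGluT1. Include bright but dirty clones, which may clean up on dilution.
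5. Rank mainly by the fraction of Homer1 puncta at PSD-95/VGluT1 pairs, using a shifted channel to estimate chance. Normalize each image to its own mean and SD, and count only puncta spanning two sections. Measured this way, a good antibody's fraction tends to hold on dilution while it detects fewer synapses, so a sparse but accurate clone may just be dilute. Use the density of labeled pairs to break ties and choose working dilutions.

Keep the last day for repeats. Have the shortlisted hybridomas frozen promptly, and retest your three after subcloning, ideally including knockout tissue.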